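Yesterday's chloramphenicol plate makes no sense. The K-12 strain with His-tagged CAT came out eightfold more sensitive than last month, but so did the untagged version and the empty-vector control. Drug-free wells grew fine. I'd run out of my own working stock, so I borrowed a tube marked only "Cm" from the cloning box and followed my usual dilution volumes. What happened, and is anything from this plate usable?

The borrowed tube was almost certainly more concentrated than your working stock. All three strains shifted together, including the one without CAT, which points to the dose. Cloning stocks are usually 25 or 34 mg/mL, so if yours is around 3 to 5 mg/mL, your usual volumes would explain the eightfold shift.

Ask the tube's owner for its concentration and solvent. It is probably in ethanol, so check how much reached the top wells, as more than about 1% can affect growth. If nobody knows, compare diluted samples of that tube and a fresh stock at 278 nm. If the concentration matches your usual one, look next for a dilution slip or a much lighter inoculum.

The plate is still useful for comparing strains, because they all received the same series. Provided the endpoints fell within the tested range, the tagged versus untagged comparison and fold resistance over empty vector stand. Absolute MICs are usable only if you establish the stock concentration and recalculate, so don't simply rescale them to match last month.

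For the repeat, weigh out a fresh stock and run it beside the borrowed one, with a solvent control and about 5 × 10⁵ CFU/mL. Empty-vector K-12 should have an MIC of roughly 2 to 8 µg/mL.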